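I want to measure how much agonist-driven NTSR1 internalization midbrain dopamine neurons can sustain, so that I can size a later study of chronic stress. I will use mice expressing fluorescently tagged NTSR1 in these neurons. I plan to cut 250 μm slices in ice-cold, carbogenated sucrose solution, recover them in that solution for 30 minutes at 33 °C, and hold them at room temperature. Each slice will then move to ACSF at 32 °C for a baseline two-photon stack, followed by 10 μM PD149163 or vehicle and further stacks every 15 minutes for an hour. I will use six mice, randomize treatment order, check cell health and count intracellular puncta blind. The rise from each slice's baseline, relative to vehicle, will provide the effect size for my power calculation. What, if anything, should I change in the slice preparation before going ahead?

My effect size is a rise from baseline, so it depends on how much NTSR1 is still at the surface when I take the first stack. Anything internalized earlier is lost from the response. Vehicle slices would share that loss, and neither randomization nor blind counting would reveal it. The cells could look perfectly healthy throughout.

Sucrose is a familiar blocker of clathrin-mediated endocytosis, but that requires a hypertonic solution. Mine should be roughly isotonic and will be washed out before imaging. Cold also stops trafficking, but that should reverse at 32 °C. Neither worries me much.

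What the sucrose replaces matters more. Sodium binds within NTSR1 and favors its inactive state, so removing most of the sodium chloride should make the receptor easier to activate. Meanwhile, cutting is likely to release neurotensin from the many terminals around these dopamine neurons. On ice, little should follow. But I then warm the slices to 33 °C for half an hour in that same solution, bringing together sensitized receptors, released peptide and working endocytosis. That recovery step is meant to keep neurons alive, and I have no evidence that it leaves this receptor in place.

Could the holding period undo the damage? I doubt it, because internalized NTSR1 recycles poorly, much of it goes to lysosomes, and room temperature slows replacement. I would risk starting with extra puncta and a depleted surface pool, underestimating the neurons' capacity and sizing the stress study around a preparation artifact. Can I shield the receptors until imaging and still stimulate them afterward? Ordinary ACSF would restore sodium but leave released neurotensin free to act, so I need to block the binding site itself. A reversible competitive antagonist would do that. Some may linger after transfer, but its concentration will be falling while I apply 10 μM PD149163 for a full hour, so the competition should favor the agonist. Residual blockade would worry me more if I were measuring potency or the first minutes of the response. Receptors already sent to lysosomes, by contrast, are beyond the reach of any dose.

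I don't know how much surface receptor my preparation would lose, but the risk bears directly on the number I need. I will therefore include SR48692 from the start of warm recovery through holding, then wash each slice in plain ACSF for a fixed period before baseline. In the first mouse, I will also prepare some slices without it, to see whether protection lowers starting puncta and enlarges the agonist response.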